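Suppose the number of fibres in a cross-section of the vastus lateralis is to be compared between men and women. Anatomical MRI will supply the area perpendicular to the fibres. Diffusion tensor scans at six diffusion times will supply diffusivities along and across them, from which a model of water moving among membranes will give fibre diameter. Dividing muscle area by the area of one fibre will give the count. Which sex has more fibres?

A curve of radial diffusivity against time can be matched closely by quite different fibre diameters, depending on the free diffusivity, D0, that is assumed. In the random permeable barrier model, an excessive D0 makes fibres look thinner and leakier, while a deficient one makes them look thicker and tighter. Counting magnifies the error, since halving the diameter quadruples the count. Setting D0 to axial diffusivity offers no protection, because axial diffusivity differs between the sexes and the error may differ too. Believable diameters prove nothing, as random plausible parameters also yield them.

Begin by fitting each region-averaged curve with D0, the time scale τ and the density parameter ζ all free. Calculate the cohort's mean ratio of D0 to axial diffusivity. Refit with D0 fixed at axial diffusivity, at that fraction of it, and lower still. For every fit, compute diameter as a = 2√(D0·τ)/ζ and divide muscle area by πa²/4. Leave permeability uninterpreted.

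Report which sex has more fibres only if all four analyses agree, showing how the gap varies and claiming no absolute count. Otherwise, call the comparison unresolved.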